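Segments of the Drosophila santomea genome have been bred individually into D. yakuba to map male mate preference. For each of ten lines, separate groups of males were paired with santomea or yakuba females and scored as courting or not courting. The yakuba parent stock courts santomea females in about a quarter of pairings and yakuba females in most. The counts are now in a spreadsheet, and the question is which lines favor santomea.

Calculate, within each line, the fraction courting santomea minus the fraction courting yakuba. If each fraction reflects general eagerness multiplied by attraction to that target, eagerness scales this difference without changing its sign.

Had redundant deterrents pinned courtship of santomea at zero, a segment's effect could remain hidden, calling for F1 females. Here the parent stock already courts santomea appreciably, so increased attraction can appear in the existing counts.

Keep the pure-species data, apply Fisher's exact test with Holm correction, and read significant positive differences against the other lines.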